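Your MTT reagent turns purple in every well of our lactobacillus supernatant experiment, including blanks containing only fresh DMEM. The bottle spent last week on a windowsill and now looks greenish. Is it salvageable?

No, discard it as chemical waste. MTT solution should be clear yellow, and a green tinge after a week in daylight, with purple cell-free blanks, means it has degraded. Filtering won't make it reliable, and I'd repeat the affected plates.

Use a new bottle or dissolve powder at 5 mg/mL in PBS, filter at 0.2 µm and freeze foil-wrapped aliquots at -20 °C. Use it at 0.5 mg/mL final for two to four hours in the dark.

Before spending more cells, incubate the new reagent in cell-free wells containing DMEM alone, DMEM with uninoculated broth, and DMEM with your highest supernatant dose. After solubilising, DMEM alone should typically read below about 0.1 at 570 nm. If it still turns purple, try a new bottle of medium and check the old one for contamination or reducing additives such as ascorbate.

If only the broth or supernatant wells change, they are reducing MTT themselves. Live lactobacilli do this readily, so filter supernatants at 0.2 µm, then rinse off the treatment and add MTT in fresh medium, ideally without phenol red. Keep matching blanks for each dose, and switch to crystal violet or cell counts if background persists.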